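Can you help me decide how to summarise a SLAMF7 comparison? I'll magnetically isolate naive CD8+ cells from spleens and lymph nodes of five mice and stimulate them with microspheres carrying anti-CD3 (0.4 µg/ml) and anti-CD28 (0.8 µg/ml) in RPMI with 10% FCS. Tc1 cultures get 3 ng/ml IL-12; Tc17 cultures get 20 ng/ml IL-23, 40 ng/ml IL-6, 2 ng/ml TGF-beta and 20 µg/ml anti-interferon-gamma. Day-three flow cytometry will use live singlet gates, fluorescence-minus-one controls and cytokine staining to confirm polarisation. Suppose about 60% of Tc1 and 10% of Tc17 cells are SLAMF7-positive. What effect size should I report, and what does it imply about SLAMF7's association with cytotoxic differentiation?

I first wonder whether the Tc17 cells might simply be less activated, since TGF-beta can restrain CD8 cells. To explain 60% versus 10%, though, their activated fraction would have to be about one sixth that of Tc1. With identical CD3/CD28 stimulation for three days and IL-6 supporting growth, that seems unlikely, and blast size and cytokine staining would reveal such a failure.

Could the interferon-gamma blockade run out? I make 20 µg/ml antibody roughly 130 nM, against about 3 nM dimer for a generous 100 ng/ml of cytokine, so there is ample excess.

I would therefore report a difference of about 50 percentage points, calculated within each mouse, showing the five pairs and the 95% confidence interval of their mean difference. The sixfold ratio in positive-cell frequency is a useful secondary figure, but it is less stable, since moving Tc17 from 10% to 5% doubles it. I would conclude that SLAMF7 is preferentially expressed under Tc1 polarisation, supporting an association with the more cytotoxic programme. Whether SLAMF7 drives that programme or identifies the individual cells that kill best is a separate, functional question.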